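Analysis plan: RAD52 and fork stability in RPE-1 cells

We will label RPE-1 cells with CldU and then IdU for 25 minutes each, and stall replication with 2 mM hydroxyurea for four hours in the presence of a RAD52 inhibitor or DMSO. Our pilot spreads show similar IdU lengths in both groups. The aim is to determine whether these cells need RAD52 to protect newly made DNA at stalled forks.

A fork that loses only one labelled strand still stains at full length, so the pilot cannot establish protection. Before spreading, we will permeabilise cells and digest surviving single strands with S1 nuclease (20 U/mL, 30 minutes, 37°C), alongside buffer-only samples. Both groups will be tested with and without 50 µM mirin. The primary comparison is IdU length in dual-labelled fibres between digested inhibitor and digested DMSO samples. Shortening that requires S1 and is rescued by mirin will support MRE11-dependent degradation that ordinary spreads miss.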